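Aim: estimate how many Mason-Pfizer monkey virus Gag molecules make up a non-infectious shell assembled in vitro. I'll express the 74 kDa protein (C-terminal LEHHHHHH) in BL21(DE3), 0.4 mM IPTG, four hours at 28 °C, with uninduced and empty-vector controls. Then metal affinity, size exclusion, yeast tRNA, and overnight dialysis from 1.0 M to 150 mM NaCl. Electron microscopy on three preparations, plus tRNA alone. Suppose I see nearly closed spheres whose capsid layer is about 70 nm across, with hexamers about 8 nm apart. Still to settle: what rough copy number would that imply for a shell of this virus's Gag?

The estimate comes from dividing the shell's area by the area of one hexamer. A sphere 70 nm across has an area of π × 70², or about 15,400 nm². A hexagonal lattice with 8 nm between centres gives each hexamer 0.866 × 8², or about 55 nm². A complete shell therefore holds roughly 280 hexamers, or 1,700 Gag molecules.

This method, familiar from immature HIV, assumes a single hexameric layer, known coverage, and diameter and spacing measured at the same radius. Immature Mason-Pfizer monkey virus Gag also forms a hexameric lattice, and the diameter given is that of the capsid layer, where the spacing applies. The large gap typical of budded HIV shells would require a correction of roughly a third, but these spheres are nearly closed. Small gaps and curvature defects should remove perhaps 5 to 20%.

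The histidine tag could in principle disturb folding or assembly. However, it lies at the C terminus, away from the capsid contacts that build the lattice, and regular spheres with the expected spacing would show that assembly works. A lower yield would not change the count per shell, and any effect on size is already included in the measured diameter.

The observations would imply roughly 1,500 Gag molecules per shell, with about 1,700 for full closure at these dimensions. A 10% error in diameter or spacing shifts the count by about 20%, so a working range of 1,200 to 2,000 is reasonable for these in vitro particles.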